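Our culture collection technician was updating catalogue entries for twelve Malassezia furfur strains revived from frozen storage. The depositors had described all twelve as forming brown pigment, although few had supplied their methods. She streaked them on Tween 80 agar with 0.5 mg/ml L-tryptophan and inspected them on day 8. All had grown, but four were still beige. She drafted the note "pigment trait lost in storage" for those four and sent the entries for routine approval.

The four notes should be held back. A strain with its pigment capacity intact can stay beige under these conditions, and the depositors may have used other media. Making tryptophan the nitrogen source does not guarantee colour, which also varies with strain, carbon and inorganic sulfur. The agar's lack of added sulfur may be responsible, although that is unproven.

She should plate the four, alongside a strain that browned, on mDixon prepared without peptone or ammonium. The plates need 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, incubation at 30 °C and photographs on days 4 and 8. Uninoculated plates will account for the colour of the malt and bile, while zero-dose cultures will show each strain's baseline.

Anything still beige should then spend about ten days on a glucose, salts and lipid base that includes magnesium sulfate. Browning on either base shows that the trait survives, and the catalogue should name that medium. An entry of "low producer" requires normal growth, pallor on both bases and chemical confirmation against a tryptophan-free culture.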